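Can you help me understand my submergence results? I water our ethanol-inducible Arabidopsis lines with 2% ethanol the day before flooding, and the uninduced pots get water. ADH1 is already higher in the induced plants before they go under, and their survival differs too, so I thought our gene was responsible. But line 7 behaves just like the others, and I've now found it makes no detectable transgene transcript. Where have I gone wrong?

The ethanol itself is very probably causing both effects. Your comparison changes two things at once, ethanol exposure and transgene expression, and line 7 has accidentally supplied the missing control. Your gene may still do something, but these data cannot show it.

There are three explanations to consider, likeliest first:

- The drench pretreats the plants. Ethanol is metabolised through ADH and feeds soil microbes that use up oxygen around the roots, so it can plausibly raise ADH1 and alter survival. If so, wild type will respond just like your lines.
- The pots were handled differently. If only the induced ones were covered or left wetter, they may have been stressed before flooding. Match volumes, drainage and covers.
- Line 7 expresses the gene, but the assay missed it. Retest 6 to 24 hours after induction, beside a known expressing line.

The quickest check needs no flooding. Give wild type, line 7 and a good line either water or 2% ethanol, handle them identically, and measure ADH1 and the transgene the next day. A rise in wild-type ADH1 confirms the ethanol effect, while its disappearance in all lines points to handling.

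Next, find a gentler induction. Try 0.1%, 0.5% and 1% ethanol, or a few hours of vapour, and choose the lowest dose giving good expression with little ADH1 change in wild type. Keep the water controls well away, because vapour readily triggers the switch.

Then repeat the submergence with two or three expressing lines, wild type, and line 7 or ideally an inducible GUS line, each with and without ethanol. Use about 20 plants per group across replicate tanks, with induced and uninduced pots in separate water, and score blind after one to two weeks of recovery. The evidence you need is a genotype by treatment interaction, meaning ethanol affects expressing lines differently from controls.

If every effective dose alters control survival, move to estradiol induction, or constitutive lines and a knockout.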